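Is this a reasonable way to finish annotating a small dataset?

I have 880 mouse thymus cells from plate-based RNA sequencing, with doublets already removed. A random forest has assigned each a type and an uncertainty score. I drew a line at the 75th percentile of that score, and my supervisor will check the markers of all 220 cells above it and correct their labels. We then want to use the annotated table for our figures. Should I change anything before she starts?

Best answer: No, go ahead with those 220 cells.

A 75th-percentile rule causes trouble when it means picking training cells from a narrow band around that value, round after round. The cells the model finds hardest then never reach the annotator, and the resulting classifier tends to be worse than one trained on random picks. The remedy there is to filter doublets separately and label from the very top of the ranking.

Your supervisor is reading every cell above the line. That is the entire most uncertain quarter, so the hardest cases are included. Your percentile merely marks where her work stops, which is an ordinary way to organize a manual review.

Sort the cells from most to least uncertain, give her the marker expression for each, and record her decision beside the original prediction. She can flag any leftover artifact as she meets it. Then merge the corrections and make your figures. State in the methods that the other 660 labels are unreviewed predictions, since a confident call can still be wrong.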